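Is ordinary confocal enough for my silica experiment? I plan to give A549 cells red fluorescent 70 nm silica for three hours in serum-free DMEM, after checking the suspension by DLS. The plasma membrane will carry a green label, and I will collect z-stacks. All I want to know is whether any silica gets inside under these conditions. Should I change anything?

Your plan is suitable. Serum-free exposure does leave micrometre-sized silica clumps on A549 cells, even after a good DLS result, and that matters when someone needs to count individual spots by STED. You are asking only whether any signal is internal, which does not require separating particles. Examine orthogonal sections through your stacks, using the membrane label to distinguish fluorescence within the cell from clumps resting on its surface. Adding serum would change the condition you want to study. Keep the medium serum-free and collect the confocal stacks as planned.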